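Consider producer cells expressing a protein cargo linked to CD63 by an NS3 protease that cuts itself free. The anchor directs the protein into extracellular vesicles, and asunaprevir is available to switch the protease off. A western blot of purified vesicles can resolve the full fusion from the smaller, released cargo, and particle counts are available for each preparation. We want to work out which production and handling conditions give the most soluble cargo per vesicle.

A molecule contributes to the free band only if it is both packaged and cut. Let N be the number packaged per particle, c the fraction cut by isolation, and r the fraction of the remainder cut afterward. Then:

Free cargo per particle = N × [c + (1 − c)r].

Inhibiting production and warming later protects N, drives c toward zero and relies on r. But r is approximately zero, even after 72 hours at 22 or 37°C. Cleavage also stalls in drug-free preparations, for reasons that remain unproven. The expression therefore reduces to N × c, and inhibition leaves almost nothing free.

Without drug, cutting appears slow enough that some fusion is sorted first, so both N and c can be useful.

It follows that you should culture without asunaprevir, harvest at 48 hours, purify at 4°C and omit warming. Estimate c as free/(free + fusion), using a small 3 µM asunaprevir culture to locate the fusion. Measure free signal per particle too, because premature cutting lowers N.

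Support comes only from Cre blots in one line, so check r by warming an aliquot.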